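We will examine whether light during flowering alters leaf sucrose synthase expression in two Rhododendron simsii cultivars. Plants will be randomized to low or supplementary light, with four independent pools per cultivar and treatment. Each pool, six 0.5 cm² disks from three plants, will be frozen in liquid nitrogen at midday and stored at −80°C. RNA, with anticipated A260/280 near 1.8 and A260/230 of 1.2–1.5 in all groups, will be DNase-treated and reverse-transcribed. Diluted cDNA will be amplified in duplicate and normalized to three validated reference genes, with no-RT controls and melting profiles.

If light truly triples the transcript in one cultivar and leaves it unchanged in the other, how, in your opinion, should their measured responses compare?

Relative RT-qPCR compares a target with reference transcripts in the same cDNA, so anything that reduces all their signals proportionally cancels. Rhododendron leaves are rich in phenolics and polysaccharides, and an A260/230 of 1.2–1.5 suggests some carryover of these or of extraction salts. Could that distort the response? It would have to affect sucrose synthase differently from the three references, and do so more under one light treatment than the other. Here purity is expected to be similar in all groups, and diluting the cDNA also dilutes any PCR inhibitors. There is little reason to expect a bias approaching the roughly 1.6 cycles that a tripling represents.

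The responsive cultivar should therefore show about three times as much normalized transcript under supplementary light as under low light, while the other should give a ratio near one. The four independent pools per group will scatter around those values. The contrast should appear as a cultivar-by-light interaction in log expression, with technical duplicates averaged and the pool as the replicate.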